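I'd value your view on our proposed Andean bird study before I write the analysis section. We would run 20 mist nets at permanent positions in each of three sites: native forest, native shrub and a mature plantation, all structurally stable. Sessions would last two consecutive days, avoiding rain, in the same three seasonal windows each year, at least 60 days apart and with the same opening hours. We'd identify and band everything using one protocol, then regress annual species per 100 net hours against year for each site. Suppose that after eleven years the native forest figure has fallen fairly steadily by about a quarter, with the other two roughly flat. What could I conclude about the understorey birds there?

Let's put rough numbers on this. Twenty nets open about eight hours on six days give around 1,000 net hours per site annually. If we catch 300 birds of 40 species, our decline means ending with about 30 species.

Nets miss species, so could detection have drifted that far? A constant bias against canopy birds creates no trend. Species counts also respond slowly to captures: with a typical tail of rare species, we would need captures to fall by roughly half or more to lose ten. Growing vegetation might do that, but our sites are structurally stable, and season, hours, positions and identification are fixed. We have no likely source of such a large drift.

What about birds learning the nets? Avoidance builds within days, whereas we stop after two and wait at least sixty. Any lasting wariness should level off within a few years as new birds replace old ones, perhaps at 30 to 50% annually. That fits poorly with a steady eleven-year fall, especially with flat results at two identically netted sites.

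Species accumulation also saturates, so dividing by net hours penalises years with more effort. We would need roughly 50% more effort to manufacture this decline, whereas rain interruptions might shift our fixed schedule by perhaps 10%, with no particular direction.

We can therefore reasonably conclude that the net-catchable understorey assemblage at this forest site has declined, yielding about a quarter fewer species for the same effort, while the other two show no comparable change. In the analysis section, we should test the site-by-year interaction and report individual capture rates and rarefied richness, to distinguish fewer birds overall from a narrower range of species. Species that drop out may have become scarce without disappearing, and with one site per habitat we cannot assign a cause or generalise to all native forest.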